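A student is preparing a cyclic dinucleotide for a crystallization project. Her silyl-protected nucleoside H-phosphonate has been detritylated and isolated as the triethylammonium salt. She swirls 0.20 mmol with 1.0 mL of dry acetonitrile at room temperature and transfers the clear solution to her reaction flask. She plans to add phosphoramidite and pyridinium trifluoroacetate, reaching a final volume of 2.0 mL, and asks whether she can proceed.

1. When does an already detritylated salt benefit from dichloroacetic acid and pyridine?

It benefits when it barely dissolves in acetonitrile. The treatment can bring it into solution, whereas changing activators does not address solubility.

2. Does that apply to her material?

No. It gave a clear solution at 0.2 M, twice the coupling concentration.

3. What should she do next?

She should go ahead with her ordinary activator, trying a small portion first. Before oxidizing as usual, she can confirm coupling from the phosphite triester signal near 140 ppm in phosphorus NMR.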